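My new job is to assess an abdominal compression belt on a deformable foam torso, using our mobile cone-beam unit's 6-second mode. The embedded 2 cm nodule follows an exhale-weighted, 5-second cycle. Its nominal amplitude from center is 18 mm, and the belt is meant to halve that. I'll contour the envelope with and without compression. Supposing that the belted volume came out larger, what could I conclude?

I'd be comparing two ranges of motion with a method whose sensitivity depends on dwell time. Where an object passes only briefly, few projections contain it, and the reconstruction leaves a ghost that can't be outlined. A longer path can therefore look shorter.

The unbelted nodule is the one at risk. If only its exhale position survives, while the belted path shows in full, I'd blame the belt for increasing motion precisely when it worked.

The rigid lung phantom figures would produce just that reversal. There, a 2 cm target matches the 4DCT maximum intensity projection up to 10 mm amplitude, but from 15 mm it collapses to about 1.2 times its static volume, 40% of the envelope or less. That would give me roughly 10 cc belted and 5 cc unbelted. I don't know that foam and this unit share the threshold, so a larger volume alone would settle nothing.

I'll acquire 4DCT in both states, and judge the belt on those envelopes. If it halves the motion, they should fall from about 15 cc to 10 cc.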